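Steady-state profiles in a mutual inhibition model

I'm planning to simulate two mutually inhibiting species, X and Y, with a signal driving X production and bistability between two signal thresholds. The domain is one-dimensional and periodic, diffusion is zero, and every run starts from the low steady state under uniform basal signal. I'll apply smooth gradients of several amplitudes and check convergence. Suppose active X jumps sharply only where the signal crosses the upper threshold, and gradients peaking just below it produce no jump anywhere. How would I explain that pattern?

The pattern is hysteresis acting independently at each position. Every point starts on the low-X branch and stays there until its local signal exceeds the upper threshold, where that branch ceases to exist.

Below the lower threshold, only the low-X state is stable. Between the thresholds, both states are stable, but a point that starts low remains low because Y continues to hold X down. At the upper threshold, the low state merges with the unstable state in a saddle-node bifurcation. X then rises and inhibits Y, which releases X further and carries that point to the high branch. Two neighbouring points with almost identical signals can therefore settle at very different X levels, turning a smooth gradient into a sharp step.

A gradient peaking just below the upper threshold never removes the low state anywhere, so X varies only smoothly along that branch. A single peak exceeding the threshold gives a high-X region with two edges on your periodic domain, and that region widens as amplitude increases. The lower threshold would set the edges if you started from the high state instead.

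Could the sharpness be just an artefact of zero diffusion? The two separate states come from the reaction kinetics, so weak diffusion would round the discontinuity into a narrow front without abolishing it. That front could then creep into the bistable region and settle where neither state invades the other, so its location exactly at the upper threshold is specific to the non-diffusing case. A gradient safely below threshold would still have no high region from which to launch a front.

For the model you have specified, the explanation is complete: bistability makes the jump, and the low initial state selects the upper threshold as its position.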